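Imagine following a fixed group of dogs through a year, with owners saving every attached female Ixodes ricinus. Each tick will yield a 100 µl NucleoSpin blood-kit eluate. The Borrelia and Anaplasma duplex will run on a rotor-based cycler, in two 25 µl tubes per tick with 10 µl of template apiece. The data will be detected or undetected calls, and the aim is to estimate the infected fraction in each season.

The natural first estimate is positives divided by ticks tested. To see what that measures, consider the two things a positive requires.

First, a copy must reach a tube. With N copies in the eluate and a total of v µl tested, the chance is approximately 1 − exp(−Nv/100). For 10 copies, that is about 86% with duplicate 10 µl tubes and 33% with duplicate 2 µl tubes.

Second, the extract must allow amplification. Extracts of these ticks, flat ones included, can block it outright at 10 µl. Let b be the blocked fraction for one target, p the true prevalence and s the average detection chance without blocking. If blocking is unrelated to infection, then

expected positive fraction = p × s × (1 − b).

With b near a third, you lose about a third of otherwise detectable infections. Duplicates share the same extract, so they offer little protection. Using 2 µl restores detection of a strong spike but lowers s, which is the reason to use both volumes.

A blank tube cannot distinguish absence from blocking, but a tube with known added target can. Because results differ between labs, assess b yourself.

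1. After screening, select about 20 negatives across dogs, seasons and feeding stages.
2. Add both targets to the master mix, near the loads of interest but sufficient to amplify reliably alone.
3. Run every selected extract at 10 µl and 2 µl, with a spike-only control.
4. Calculate failures divided by extracts for each target and volume, and note Cq delays.

With no inhibition, retain 10 µl and spot-check, since b = 0.15 still gives zero failures about 4% of the time. With inhibition remaining at 2 µl, try further dilution or re-purification and repeat the spike. If 2 µl clears it, retest all extracts negative for either target at 2 µl, and calculate each season's fraction from ticks positive in either run.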